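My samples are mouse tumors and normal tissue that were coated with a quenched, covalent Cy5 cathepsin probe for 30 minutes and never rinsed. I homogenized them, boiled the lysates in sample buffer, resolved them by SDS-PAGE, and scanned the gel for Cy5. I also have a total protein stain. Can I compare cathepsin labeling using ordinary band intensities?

A hasty comparison could mistake unequal loading for unequal labeling, but ordinary densitometry handles that. Intact probe needs its own spectral reference when its glow shares pixels with activated probe and differs in spectrum, as can happen on unwashed tissue. Your gel has already separated free probe from the covalently labeled enzymes, so those bands contain no such mixture. Integrate each cathepsin band in an unsaturated scan, subtract local background, and divide by the lane's total protein signal. Then compare tumor with normal tissue as you planned.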